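**Choosing a phosphorylation assay**

A protein left in malaria parasites after drug and detergent treatment is easily misread as organellar once the cytosolic marker has washed away. Yet it may be cytosolic too, and leave at a higher drug dose. The difference in ease of escape is unexplained.

Also unexplained is why cancer cells deprived of glutamine ignore a normally effective dose of CX-5461, an inhibitor of ribosomal RNA synthesis. They appear incapable of responding until given more. In each case, conditions sufficient for one target conceal what another can do.

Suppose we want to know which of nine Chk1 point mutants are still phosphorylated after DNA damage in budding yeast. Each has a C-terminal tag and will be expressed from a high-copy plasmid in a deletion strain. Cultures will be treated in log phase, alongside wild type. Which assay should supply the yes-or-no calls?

On a simple shift blot, wild type would be the obliging marker, and a weakly modified mutant could be wrongly written off. In fission yeast, multicopy Chk1 mutants can lack a shift in whole-cell extract yet prove positive for phospho-S345 after enrichment. Suspect this in budding yeast too, and do not equate no shift with no phosphate. The fix lies in detection rather than dosing, and the antibody cannot be assumed to transfer.

1. Use extract blots only to identify clear positives.
2. Validate a phospho-specific antibody for a damage-induced site in this species, using wild type and an alanine substitution.
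3. Immunoprecipitate apparent negatives, treated and untreated, starting from about 10 mg of extract.
4. Blot for that site and the tag. Missed phosphorylation should give an induced band.
5. Report "undetectable at this site" only with wild-type-like recovery and working controls.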